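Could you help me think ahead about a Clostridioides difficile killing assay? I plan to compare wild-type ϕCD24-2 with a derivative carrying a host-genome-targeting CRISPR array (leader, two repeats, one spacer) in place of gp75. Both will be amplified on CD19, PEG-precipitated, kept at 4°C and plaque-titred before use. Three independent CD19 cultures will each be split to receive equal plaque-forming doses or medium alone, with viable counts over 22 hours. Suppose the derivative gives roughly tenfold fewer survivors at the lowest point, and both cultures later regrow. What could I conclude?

Replacing gp75 with an array could conceivably change the phage's yield, stability or host range, so consider whether that could masquerade as better killing. Poorer yield or decay in storage would lower the stock titre, but you titre before use and match infectious doses. Host range hardly enters, because both phages are grown on and tested against CD19. The array is also only a few hundred bases and encodes an RNA, making an altered particle unlikely. Splitting each culture gives both phages the same starting cells, so the comparison is fair.

Regrowth is unsurprising with a temperate phage, since lysogens are immune to reinfection, although counts alone won't identify the survivors.

Provided the difference is consistent across the three cultures, you could conclude that the derivative kills CD19 more effectively than wild type, leaving about one log fewer survivors at the lowest point. That is what you would expect if the array directs the host's own Cas machinery against its chromosome. The initial kill is deeper, but neither phage clears the culture.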